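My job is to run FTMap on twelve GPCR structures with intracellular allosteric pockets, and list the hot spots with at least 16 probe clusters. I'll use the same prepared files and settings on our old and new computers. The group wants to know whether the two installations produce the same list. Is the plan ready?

Differences in structure preparation would be most people's concern, but both machines get identical files. What catches my eye is a cutoff from soluble proteins being used on receptors. A rule based on typical positives misses unusual ones, and GPCR allosteric pockets with only 7 to 13 clusters can bind potent ligands. In a search for such sites, I would shortlist by rank with FTMap and FTSite.

For the omissions to mislead, though, someone has to read the list as an inventory of real pockets. We are asking only whether two installations agree on it. A real pocket scoring 10 on both will be absent from both lists, which leaves that answer unchanged. I'll keep the cutoff, run all twelve, and compare positions and counts.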